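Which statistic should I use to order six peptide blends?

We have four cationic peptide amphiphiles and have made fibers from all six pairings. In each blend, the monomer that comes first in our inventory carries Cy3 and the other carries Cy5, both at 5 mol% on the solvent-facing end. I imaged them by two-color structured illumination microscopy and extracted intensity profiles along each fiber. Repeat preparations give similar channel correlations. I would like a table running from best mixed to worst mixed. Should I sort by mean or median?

Neither is safe yet, because your inventory order may be influencing the answer. Reversing which monomer carries Cy3 and which carries Cy5 can change both the average correlation and its distribution, even at your loading and far from the β-sheet segment. Repeat preparations reproduce that bias. Evidence for it covers few monomers and establishes no typical size or direction, so test yours.

1. Make both conjugates of all four monomers, eight in total, and prepare every pair both ways, giving twelve co-assemblies.

2. Premix in hexafluoroisopropanol, dry and redissolve in dilute acid. Add base slowly until circular dichroism (CD) near 220 nm levels off. Work on this plateau, since residual micelles distort CD and exchange data.

3. Compute each fiber's normalized cross-correlation at zero shift and plot the two assignments separately. If reversal reorders the pairs, or moves a mean about as much as pairs differ, the images cannot rank them. Averaging the assignments may leave bias behind. You can still look for self-sorted fibers and large blocks.

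4. Record plateau CD for unlabeled blends at several ratios and one total concentration. Calculate θmix − [xθA + (1 − x)θB], with x the mole fraction of A and θA and θB the pure signals. A departure beyond replicate error suggests mixing. Additivity suggests segregation, provided the pure signals differ clearly.

5. Dilute unlabeled 1:1 blends and each pure polymer 100-fold into D2O, confirming that fibers survive. Track each monomer's fully deuterated fraction by mass spectrometry from minutes to days, which requires resolvable masses. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast fraction and k₁ and k₂ are the fast and slow rate constants. Well-mixed partners approach similar kinetics, whereas segregated partners stay distinct even if both slow.

Build a qualitative table from where CD and exchange agree. Cite the microscopy as support if its order survives reversal and matches theirs.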